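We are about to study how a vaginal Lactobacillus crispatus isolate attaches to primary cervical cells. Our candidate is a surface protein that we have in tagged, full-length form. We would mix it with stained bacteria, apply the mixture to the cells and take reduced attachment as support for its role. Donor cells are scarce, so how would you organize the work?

Test whether the protein binds your intact bacteria before spending any donor cells. Incubate the two, wash, stain for the tag and compare with untreated bacteria by flow cytometry. Note any clumping, and treat a small shift as binding.

The reason is that an added adhesin can push attachment the wrong way. Lp_0018 from L. plantarum couples that organism to carcinoma cells, giving about ten- to thirtyfold more adhesion at 10 µg/ml. A shortened form that cannot bind bacteria gives no increase. With your species and healthy cells, this is a risk to check before ordering constructs.

Next, use a small batch of cervical cells to confirm host binding and to compare adhesion with your protein and with albumin, both at 10 µg/ml.

If you see no bacterial binding and no increase, carry on with the protein you have. If you see either, make a fragment, verify that it binds cervical cells alone, and use it as the competitor, with full-length and albumin wells on the same plate.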